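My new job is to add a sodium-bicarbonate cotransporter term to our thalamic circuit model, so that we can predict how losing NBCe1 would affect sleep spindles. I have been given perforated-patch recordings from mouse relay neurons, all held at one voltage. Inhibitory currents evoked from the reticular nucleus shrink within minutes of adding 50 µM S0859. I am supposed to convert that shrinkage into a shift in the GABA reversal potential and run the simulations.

Each of these currents is the product of an open conductance and a driving force, I = g(V − E_GABA). With only one voltage, I can recover a reversal shift only by assuming that g stayed constant. That is unsafe, because 50 µM S0859 can abolish postsynaptic GABA-A responses on this very timescale while leaving glutamatergic transmission working. I could end up encoding receptor block as a transport parameter, and every spindle prediction would inherit the error.

The evidence is slim. It comes from culture, gives no potency for slices, and does not prove that the block is independent of transport. We therefore need our own measurements.

First, I will ask for slices of the same age, treated at the same dose for the same time. We will apply 30 µM isoguvacine locally before, during and after the drug, in tetrodotoxin, so that changes in network firing cannot masquerade as receptor block.

Second, we will record those responses whole-cell at several voltages, with chloride defined and pH strongly buffered. I will fit g and E_GABA separately, calculate 1 − g_drug/g_baseline, and compare it with vehicle rundown. A flatter line points to receptor inhibition, whereas a displaced zero crossing points to altered gradients.

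Third, if g falls, we will titrate gabazine to the same loss and repeat the original stimulation protocol. Similar shrinkage would mean that the recordings can be explained without transport.

Fourth, we will delete or knock down NBCe1, measure pH recovery, and determine E_GABA with gramicidin patches. I will not assume that resting pH, chloride or E_GABA must change. We will also add S0859 to knockout cells. Any remaining effect does not need NBCe1, though other isoforms could be involved.

I will fit the transporter term only if a manipulation that preserves GABA-A conductance reproduces the effect. Until then, my report will say that S0859 reduced the currents and that we have not separated receptor inhibition from transport inhibition.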